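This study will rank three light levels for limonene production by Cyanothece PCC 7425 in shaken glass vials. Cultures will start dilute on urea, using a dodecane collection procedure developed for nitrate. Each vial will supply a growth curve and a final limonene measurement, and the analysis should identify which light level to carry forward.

We will assess solvent tolerance before ranking light levels, because dodecane that is benign on nitrate can suppress sparse urea cultures enough to outweigh early capture. At each level, triplicate vials will receive dodecane at inoculation, after 72 hours or not at all. Growth will be expressed as a fraction of the matching solvent-free control. Delayed addition will be the default wherever immediate addition inhibits growth. Since that interval has limited support, total limonene recovered per culture volume will decide the final timing and the ranking.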